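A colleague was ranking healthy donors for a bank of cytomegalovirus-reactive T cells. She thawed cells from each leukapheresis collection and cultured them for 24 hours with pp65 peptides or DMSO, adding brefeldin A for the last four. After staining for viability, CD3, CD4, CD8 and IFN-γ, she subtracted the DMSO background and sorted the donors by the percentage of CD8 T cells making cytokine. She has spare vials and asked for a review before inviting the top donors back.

The detail that stands out is the 20 hours of culture before secretion was blocked. During that time, IFN-γ from peptide-specific cells can prompt mucosal-associated invariant T (MAIT), γδ and NK cells to make their own. Her CD3 gate removes NK cells, but most MAIT cells carry CD8 and would be counted. A donor could therefore rank highly partly through having many MAIT cells. DMSO subtraction leaves this error intact because the control lacks the peptide response that starts it. Adding CD69 would not help, since bystanders raise it too.

Her panel cannot identify these cells, so she should repeat the assay with the spare vials.

1. Shorten stimulation to about eight hours. If it must remain at 24, the exclusions below are essential.
2. Add TCRγδ, Vα7.2 and CD161 antibodies, and select live, single CD3+ lymphocytes.
3. Remove TCRγδ+ events, followed by Vα7.2+CD161-high MAIT cells. Both MAIT markers are needed because each also occurs on some conventional cells.
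4. Draw CD4 and CD8 gates on what remains, and calculate the IFN-γ+ percentage within each.
5. Subtract the matching percentage from the DMSO well, gated identically, and rank the donors again.

She should then backgate the cytokine-positive events by lineage and compare each donor with and without exclusions. MAIT frequency should be similar in peptide and DMSO wells, as a drop could mean that activated cells have lost markers and escaped removal. If doubt persists, she can add blocking anti-CD119 at 10 μg/ml before the peptides, alongside an isotype control. Blocking this IFN-γ receptor chain should reduce bystander cytokine while sparing conventional responses.

The evidence for this effect comes from SARS-CoV-2 spike peptides. It is plausible for pp65, but she should establish its size by running several donors at both eight and 24 hours.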